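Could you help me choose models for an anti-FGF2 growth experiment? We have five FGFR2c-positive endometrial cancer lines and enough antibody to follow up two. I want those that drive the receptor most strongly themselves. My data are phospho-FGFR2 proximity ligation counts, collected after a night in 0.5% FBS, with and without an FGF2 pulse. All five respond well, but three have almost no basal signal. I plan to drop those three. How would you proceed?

Keep all five until you have ranked them in 10% FBS. Overnight starvation can reduce a line's own FGF2 while sparing its response to a pulse, so your three rejects could include your best model.

1. Give each line fresh 10% FBS for 16 hours, with a matched set in 0.5%.
2. For the last 30 minutes, treat each set with vehicle, 10 ng/mL FGF2, 300 nM infigratinib, or both agents, always with 5 µg/mL heparan sulfate.
3. Count puncta per nucleus, and stain unstimulated wells from both sets for FGF2.
4. Favor lines with cellular FGF2 and the largest difference between vehicle and inhibitor in full serum.
5. Since serum may contain activators, check that the finalists retain signal after washing and 30 minutes in low serum. Confirm the ligand by neutralization against matched IgG, and its source by knockdown.

Evidence for this masking comes from a single endometrial line, and findings elsewhere vary, with some other cell types sustaining FGF loops without serum. Let each line's paired measurements guide you, and run the growth experiment in medium that preserves its ligand.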